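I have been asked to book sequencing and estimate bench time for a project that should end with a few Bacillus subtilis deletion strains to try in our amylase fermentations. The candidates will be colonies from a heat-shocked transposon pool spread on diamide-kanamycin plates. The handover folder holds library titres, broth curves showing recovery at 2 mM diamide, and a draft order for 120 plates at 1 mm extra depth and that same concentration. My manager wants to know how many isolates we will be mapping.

My estimate depends on colonies per plate, and nothing in this folder measures that. At the drafted concentration, the answer could well be zero. Those curves probably show a crowd of cells exhausting the diamide. One cell on agar keeps receiving more from its surroundings, and the useful dose may be around ten times lower.

I cannot just write 200 µM on the order, either. Half the right dose could fill my queue with satellites, and twice it could leave the sequencing slot unused. I will hold the order and try 0, 50, 100, 200, 300 and 400 µM in freshly made plates, with our actual depth, antibiotic, heat shock and loading. I want the level where colonies stand alone, free of satellites, at 40 hours.

That yield multiplied by 120 gives my expected picks. All need a broth retest, and most will probably act like the parent, so I will retest the pilot picks and use their passing fraction for a rough mapping budget. I must also allow for rebuilding deletions and separate fermentations, since diamide tolerance does not promise more amylase.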